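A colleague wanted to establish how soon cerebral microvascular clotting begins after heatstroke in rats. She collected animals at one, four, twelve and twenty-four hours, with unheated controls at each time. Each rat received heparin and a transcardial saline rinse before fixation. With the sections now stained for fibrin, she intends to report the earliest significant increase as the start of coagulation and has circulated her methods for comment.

This design could put the start too late. Rinsing leaves firmly lodged material, while the first coagula may be loose and short-lived. Heparin also inhibits their formation.

She should omit heparin and image living rats with fluorescent fibrinogen, or add unperfused brains at each time. For those, fix promptly by immersion and count discrete aggregates confirmed by fibrin-specific or platelet staining. Use unperfused, unheated controls with the same fixation delay. This alternative needs piloting, and washout is unproven here, but an early excess appearing only without perfusion would support it.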